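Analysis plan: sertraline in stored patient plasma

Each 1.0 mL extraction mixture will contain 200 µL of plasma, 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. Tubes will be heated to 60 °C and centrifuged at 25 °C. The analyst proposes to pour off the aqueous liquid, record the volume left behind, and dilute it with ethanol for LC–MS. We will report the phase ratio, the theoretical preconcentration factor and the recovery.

Decant the aqueous layer as proposed, and record the remaining volume as the surfactant volume, Vs. At the specified 10% ammonium acetate, this mixture forms two layers with the surfactant underneath, so pouring isolates the extract. The analyst will confirm that arrangement by looking at the first tube.

Decanting would fall short at 20–30% salt, where a second aqueous layer can lie below the surfactant and must be withdrawn by microsyringe before measurement. Our recipe does not reach that range, so the plan includes no withdrawal step and no volume correction.

The phase ratio will be Vs divided by the decanted aqueous volume. The theoretical preconcentration factor, stated relative to plasma, will be 200 µL divided by Vs in microlitres. The subsequent ethanol dilution will be accounted for when calculating concentrations.

Recovery will be estimated by comparing blank plasma spiked before extraction with blank extracts spiked afterwards. Matrix effects will be assessed separately. Any amendment to salt, surfactant, matrix, pH or temperature will require a fresh inspection of the layers.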